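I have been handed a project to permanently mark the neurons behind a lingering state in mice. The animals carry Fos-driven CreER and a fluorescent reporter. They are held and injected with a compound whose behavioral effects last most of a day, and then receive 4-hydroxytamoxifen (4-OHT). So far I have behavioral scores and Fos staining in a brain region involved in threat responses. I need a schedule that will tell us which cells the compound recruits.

My instinct is to dose at peak Fos, but what else will this region have just experienced? Being held and pricked probably activates it. CreER from that episode would still be around an hour later, and those cells would be marked for good. A vehicle group could reveal the excess without telling me which cells to disregard.

What I can exploit is duration, since the compound's effect should outlast the procedure's. I will pilot compound and vehicle with 4-OHT at two and five hours, and add mice receiving 4-OHT alone. All get five days of habituation and no anesthesia during labeling.

For each animal I will calculate target density divided by primary visual cortex density, after checking that treatment does not shift the denominator. The winning delay brings vehicle close to 4-OHT alone while the compound remains well above it. Total yield does not decide.

I expect five hours to win, though the support is limited and comes from formalin. If activity proves brief, or we want the initial response, I must dose earlier.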